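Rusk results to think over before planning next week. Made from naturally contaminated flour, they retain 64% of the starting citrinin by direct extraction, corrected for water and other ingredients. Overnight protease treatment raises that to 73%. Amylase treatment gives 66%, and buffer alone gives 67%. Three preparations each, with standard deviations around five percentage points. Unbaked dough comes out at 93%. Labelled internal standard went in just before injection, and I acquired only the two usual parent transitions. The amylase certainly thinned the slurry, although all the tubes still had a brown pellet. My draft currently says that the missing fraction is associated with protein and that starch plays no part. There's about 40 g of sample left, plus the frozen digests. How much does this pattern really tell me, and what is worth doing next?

The pattern supports lower recoverable citrinin after baking, but neither claim in your draft. Heating can bind citrinin to starch with loss of water and CO₂. Amylase then releases sugar conjugates, which your parent transitions cannot see. Thinning shows that amylase worked, but not that digestion was complete.

Protease beats its proper control, buffer, by only six points, with a 95% interval of roughly plus or minus eleven. Even if real, that explains little of the 29-point drop from dough. Thermal degradation is my best bet, and parent transitions would miss that too.

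I'd work in this order:

1. Reanalyse the frozen digests alongside dough extract for decarboxycitrinin and other known products, ideally by high-resolution MS. Compare amylase and buffer digests for [M+H]⁺ 369.154 (citrinin plus glucose, minus water and CO₂) and its disaccharide homologue, 531.207. Natural levels will probably need MRM, tuned on an amylase digest of citrinin heated with starch itself (140 °C, 60 minutes), and a negative won't exclude binding. Look for amino acid adducts in the protease digests, since covalently bound toxin may never return as parent.
2. Check recovery by adding labelled standard before incubation and extraction. Your late addition corrects only for instrumental and matrix effects.
3. Re-extract the pellets, if kept, to test for trapped parent. Their brown colour alone says nothing about binding.
4. If protein binding still looks plausible, compare protease with heat-inactivated protease under identical conditions. Detecting six points needs about twelve preparations each, so grind finely, use 1 g portions if sensitivity allows, and reserve 10 g.

For now, write: "Baking reduced extractable citrinin. Neither enzyme clearly increased recovery over buffer alone, and the fate of the missing fraction remains unresolved."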